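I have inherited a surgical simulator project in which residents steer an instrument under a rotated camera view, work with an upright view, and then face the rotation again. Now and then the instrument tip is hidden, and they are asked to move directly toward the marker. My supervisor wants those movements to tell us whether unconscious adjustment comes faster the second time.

Deliberate aiming returns quickly on reexposure, and some can persist when people are briefly told to drop it. If residents aim 20° more and retain a tenth, I get 2° of false implicit savings.

I'll replace the hidden-tip trials with aim reports before every movement in both exposures, taking movement angle minus reported aim. Each exposure will end with a no-feedback aftereffect block. Upright-view washout can itself dampen later adaptation, so I'll judge any decline against residents meeting the rotation for the first time after equal upright practice.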